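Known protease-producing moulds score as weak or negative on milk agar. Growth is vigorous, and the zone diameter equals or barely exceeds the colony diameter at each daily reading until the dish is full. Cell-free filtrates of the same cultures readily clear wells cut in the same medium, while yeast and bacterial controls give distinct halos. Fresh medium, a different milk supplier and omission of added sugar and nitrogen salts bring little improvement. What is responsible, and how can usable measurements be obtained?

Most likely the colonies spread as fast as their protease diffuses, so the clearing stays hidden underneath. The active filtrates and controls show that the enzyme and medium work.

Check by viewing from below or scraping off the mycelium. If the agar beneath is clear, grow fresh plates for about 3 days, leaving free agar, then hold them at 4 °C for 7 days before measuring colony and zone. Cold stalls growth while secreted enzyme keeps digesting. Mark the colony edges to check that your moulds stop, and use one schedule throughout.

Otherwise, restrict spreading with about 0.1% Triton X-100, trying 0.01 to 0.2% because tolerance varies. Oxgall at about 0.5% is an alternative. Test filtrate on the amended agar to check that clearing is unaffected, then point inoculate and measure daily.

If the agar beneath stays opaque, secretion is probably late. Restricting growth also helps here by allowing longer incubation.

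Failing that, grow colonies on cellophane and lift it to read the clearing, or assay filtrates in wells or with azocasein, normalised to dry biomass.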